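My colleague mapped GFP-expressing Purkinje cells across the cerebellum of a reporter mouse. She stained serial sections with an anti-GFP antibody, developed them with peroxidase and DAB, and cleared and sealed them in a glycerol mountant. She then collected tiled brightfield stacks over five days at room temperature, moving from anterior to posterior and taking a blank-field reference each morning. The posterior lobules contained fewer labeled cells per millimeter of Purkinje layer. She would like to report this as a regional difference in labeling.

Her reading is reasonable, and she can proceed with the ordinary analysis. A decline that follows acquisition order deserves suspicion when the signal is GFP's own fluorescence in aqueous-cleared or expanded tissue. Over several days, that fluorescence bleaches under illumination and fades at room temperature, so the last regions can seem to contain fewer cells. In such experiments, keeping 1% (w/w) EDTP, sold as Quadrol, in the matching solution, gel and bath offers partial protection.

Here, however, the microscope recorded light absorbed by a DAB deposit. GFP served only as the antigen, and its job ended when the stain was developed. The deposit is stable over five days of storage and brightfield imaging, so a cell scanned on the last day was as detectable as it would have been on the first. EDTP would have nothing relevant to protect.

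She should keep her mountant, make the usual checks of section quality and even staining, and apply one counting rule throughout. She can then report the regional difference for this animal.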